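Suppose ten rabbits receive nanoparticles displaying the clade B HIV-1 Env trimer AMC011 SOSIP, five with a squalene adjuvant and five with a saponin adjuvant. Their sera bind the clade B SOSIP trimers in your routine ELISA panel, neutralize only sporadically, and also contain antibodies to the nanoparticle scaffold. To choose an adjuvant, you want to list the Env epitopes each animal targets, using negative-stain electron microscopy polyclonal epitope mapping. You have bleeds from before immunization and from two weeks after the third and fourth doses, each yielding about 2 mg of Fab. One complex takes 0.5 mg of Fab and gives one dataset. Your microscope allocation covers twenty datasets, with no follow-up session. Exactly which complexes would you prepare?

Twenty datasets give each rabbit two complexes, and each bleed supplies four, so microscope time is the limit. The tempting choice is AMC011 with both immune bleeds, but first consider what happens in the tube.

Half a milligram of Fab is ten nanomoles, while a typical 15 micrograms of trimer is about forty picomoles. If one percent of the Fab recognizes Env, there are two or three specific Fabs per trimer, at roughly micromolar concentration. Strong binders should load within minutes, leaving most of an overnight incubation for slower events.

One such event is trimer disassembly. Antibodies against the base or subunit interfaces can pry protomers apart, essentially irreversibly. Even a six-hour half-life would leave only an eighth intact by morning. Binding with little neutralization is compatible with such antibodies, and nanoparticle display need not hide the base completely. If AMC011 is susceptible, both bleeds could yield unmappable fragments together.

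Other worries are smaller. Scaffold antibodies have nothing to bind on a free trimer and leave during size exclusion. Preimmune Fab should rarely occupy Env enough to be seen. The third bleed will probably repeat most of the fourth, and timing is not your question.

The second dataset is therefore better spent on a different trimer. Your ELISA shows that other clade B trimers are recognized, and a sturdier one may survive while revealing shared epitopes. It will miss strain-specific responses, so AMC011 still earns its place.

I would use only the bleeds after dose four, complexing each rabbit's Fab separately with soluble AMC011 SOSIP and with the most stable heterologous clade B SOSIP that all ten recognize. That makes twenty complexes and uses 1 mg per animal. Before imaging, inspect the size exclusion traces and remake any dissociated complex with a short incubation. Disassembly is only a risk, but I am fairly confident this allocation best protects your comparison.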